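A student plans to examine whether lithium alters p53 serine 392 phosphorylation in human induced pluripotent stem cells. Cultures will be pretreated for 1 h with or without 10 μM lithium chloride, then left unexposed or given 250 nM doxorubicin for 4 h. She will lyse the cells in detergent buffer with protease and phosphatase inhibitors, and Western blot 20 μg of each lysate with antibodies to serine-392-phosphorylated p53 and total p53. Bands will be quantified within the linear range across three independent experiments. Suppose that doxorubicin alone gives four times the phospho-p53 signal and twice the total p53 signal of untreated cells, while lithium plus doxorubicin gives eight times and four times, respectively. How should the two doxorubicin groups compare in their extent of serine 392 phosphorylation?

The quantity sought is the fraction of p53 carrying phosphate at serine 392. In the cell, doxorubicin stabilises p53, so a stronger phospho-band can reflect more protein as well as more phosphorylation per molecule. Equal lysate loading does not separate these, but the total p53 blot does, so that concern is already covered.

During lysis, phosphate could be removed, protein degraded, or chromatin-bound p53 left in the pellet. The inhibitors limit the first two losses. The third would mislead only if lithium changed the recovery of phosphorylated p53 relative to the rest, and concealing a twofold difference would require a similarly large selective loss. Nothing here suggests one, as both groups receive the same damage and extraction.

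On the blot, the two antibodies have different sensitivities, but those factors cancel when each signal is expressed relative to untreated cells. With bands in the linear range, the ratios can be compared directly, although they do not give an absolute percentage phosphorylated.

Doxorubicin alone gives 4 divided by 2, and lithium plus doxorubicin gives 8 divided by 4. The two groups therefore have the same extent of serine 392 phosphorylation, each twice that of untreated cells. On these figures, lithium doubles the amounts of both total and phosphorylated p53 in doxorubicin-treated cells without changing the fraction phosphorylated.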